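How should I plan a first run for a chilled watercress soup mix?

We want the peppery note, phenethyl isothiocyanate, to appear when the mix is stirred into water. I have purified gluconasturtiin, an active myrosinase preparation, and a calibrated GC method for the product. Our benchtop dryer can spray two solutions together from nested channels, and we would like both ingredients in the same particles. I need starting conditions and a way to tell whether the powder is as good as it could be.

A spray droplet solidifies at its surface first and stays wet in its center, so an enzyme placed centrally has the longest time to consume its substrate. Your GC result reflects only what survives that interval. Tucking myrosinase inside to spare it from heat can therefore lower the yield.

The likely mechanism is described by the Péclet number, Pe = κ/(8D), where κ is the rate of decrease of squared droplet diameter and D is the diffusion coefficient. Large enzymes have high Pe and gather at the surface. Small substrates have low Pe and can migrate inward. Arrange the feeds to encourage this separation.

1. Put gluconasturtiin in the inner channel and myrosinase in the outer. This is the key decision.
2. Make both feeds with 3% maltodextrin and run each at 2.5 mL/min. Use 120 °C inlet air, with the outlet at 50 °C at most.
3. Begin with substrate at 1–4% of carrier mass and an enzyme-to-substrate mass ratio near 1:10, then adjust for your preparation's activity.
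4. Dry each ingredient alone as well, and blend those powders to the same loadings as a control.
5. Dissolve the samples in closed vials, allow an hour, and assay them. Success means that the co-dried powder equals the control.
6. Add fresh myrosinase to any low sample. Recovery reveals a shortage of active enzyme. Otherwise, substrate was lost earlier, and you should inspect the channel assignment and look for moisture uptake.
7. Keep the finished mix sealed and dry, since humidity lets the reaction begin in the packet.

These conditions are borrowed from alliin and alliinase, for which the opposite arrangement costs a fifth or more of the product. The benefit may disappear with slow reactions, similarly sized reactants, or enzymes easily damaged at the surface. Include a run with the channels reversed to settle it for watercress.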